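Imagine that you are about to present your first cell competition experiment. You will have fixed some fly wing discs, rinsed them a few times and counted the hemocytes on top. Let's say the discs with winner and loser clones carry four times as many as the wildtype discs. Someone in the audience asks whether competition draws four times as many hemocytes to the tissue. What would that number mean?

Your count is whatever survived the rinsing. Unwashed discs vary enormously. Three or four gentle washes clear most hemocytes from wildtype discs, while competing discs keep more, probably because those cells cling harder. Wash longer and they dwindle too. So fourfold retention need not mean fourfold recruitment. Labs disagree on this effect, so check yours by counting both groups after zero, four and ten gentle 10-minute washes. A rising ratio supports unequal retention. Then standardize fixation and washing, put the unwashed counts on the same slide, and say "retained."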